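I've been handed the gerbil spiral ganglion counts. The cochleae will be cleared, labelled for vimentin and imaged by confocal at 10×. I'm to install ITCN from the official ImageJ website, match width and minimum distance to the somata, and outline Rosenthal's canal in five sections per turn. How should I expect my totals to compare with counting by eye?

Both of my settings describe geometry: how big a cell is and how close its neighbour can be. Neither says how convincing a spot must look before it counts. Any detector has to decide that, and if it doesn't ask me, its programmer has decided already. A lenient choice would let background through however well I measured the objects.

For ITCN, that choice depends on the download. There are two versions, and the one I've been told to install reportedly has no threshold setting and runs at 0.0. In guinea pig it finds about 1.6 times as many neurons as a person does, probably by accepting weak intensity peaks. So I suspect my totals will be high, and our gerbils will look richer in neurons than they are. I can't say by how much in another species.

I'll get the UC Santa Barbara version instead, confirm that it has a threshold field, and start at 0.1. With guinea pig counts already made at 0.0, I could multiply by about 0.63 for a rough whole-cochlea estimate, but gerbils need their own factor. I'll ask a colleague to count some identical areas from every turn by hand, blind to my numbers, and divide the manual total by the automated one. That factor will go into the methods along with the plug-in's source and threshold.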